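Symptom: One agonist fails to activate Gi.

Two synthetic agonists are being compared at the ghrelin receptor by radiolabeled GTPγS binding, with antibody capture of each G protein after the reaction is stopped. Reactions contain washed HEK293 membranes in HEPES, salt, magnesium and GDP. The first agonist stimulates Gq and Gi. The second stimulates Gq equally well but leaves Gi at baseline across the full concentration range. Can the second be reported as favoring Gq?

These signals arise when an activated receptor prompts a G protein to release GDP and bind labeled nucleotide. A flat curve therefore means that the ligand produced no detectable extra exchange on that partner. When a receptor has been purified into detergent, the micelle itself can cause such a gap for just one ligand, and the comparison has to be repeated in lipid. Here, however, exchange took place in cell membranes. The receptor was already in a bilayer, so that concern does not apply and no reconstitution is needed.

Proceed with the ordinary analysis. Compare each response with the vehicle baseline for the same G protein using Dunnett's test across independent experiments. Fit potency and maximum response wherever there is a curve, taking the first agonist as the reference. Its Gi response shows that the assay can detect this coupling. As always, confirm that the Gi signal window is wide enough to reveal a weak partial response.

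Then report that the second agonist favors Gq relative to the reference in HEK293 membranes, and give the detection limit for Gi.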